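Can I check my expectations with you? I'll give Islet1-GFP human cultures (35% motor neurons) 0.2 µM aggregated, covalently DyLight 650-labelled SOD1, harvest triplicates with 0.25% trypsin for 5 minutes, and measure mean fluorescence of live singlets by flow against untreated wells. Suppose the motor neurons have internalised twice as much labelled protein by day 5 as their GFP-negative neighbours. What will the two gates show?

The dye is covalent and spectrally well separated from GFP, so its signal should track the label each cell holds. Could aggregates stuck outside count as uptake? Flow would see them, but five minutes in 0.25% trypsin cleaves the surface proteins that anchor much of that material, and the interior has had five days to accumulate label. Even if both populations kept a surface residue equal to a fifth of the neighbours' internal signal, the ratio would only slip to about 1.8.

So, after subtracting each gate's own untreated background, I'd expect both gates to be positive, with the GFP-positive motor neurons showing roughly twice the mean DyLight 650 fluorescence of their neighbours.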